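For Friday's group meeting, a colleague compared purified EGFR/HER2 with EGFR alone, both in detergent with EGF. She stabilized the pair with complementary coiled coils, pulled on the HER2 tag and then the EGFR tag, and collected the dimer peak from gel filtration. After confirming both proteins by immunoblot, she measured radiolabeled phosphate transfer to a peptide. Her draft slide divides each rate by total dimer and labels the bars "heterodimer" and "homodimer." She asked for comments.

A bulk rate per dimer is the average over every dimer present, weighted by abundance. Here EGF strongly favors EGFR self-association, and this purification can leave about one homodimer per heterodimer. They coelute, and the blot would show both proteins regardless. Any real difference between her bars could therefore be roughly halved.

Her priority should be quantitative mass spectrometry of the assayed pool. An EGFR:HER2 molar ratio R gives the heterodimer fraction f = 2/(R + 1), provided nothing else is present. Her EGFR-only bar already supplies k_homo if conditions matched, so she can calculate k_hetero = [k_pool − (1 − f) × k_homo]/f, with error bars that include f.

This correction assumes independent species and has not been validated for these receptors. She should check it by substituting a flexible linker for EGFR's dimerization arm, precursor residues 266–281, which undermines homodimers while leaving HER2 association and phosphorylation intact. That preparation needs its own composition measurement.

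For Friday, the first bar should read "tethered EGFR/HER2 preparation," with a note that its homodimer content is unknown.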